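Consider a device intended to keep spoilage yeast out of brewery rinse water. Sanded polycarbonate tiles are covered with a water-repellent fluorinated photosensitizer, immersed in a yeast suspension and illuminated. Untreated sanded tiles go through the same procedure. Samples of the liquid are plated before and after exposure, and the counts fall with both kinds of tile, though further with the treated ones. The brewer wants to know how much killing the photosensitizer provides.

Do not simply subtract the untreated tiles' loss. Rough plastic can capture cells, and a hydrophobic fluorinated coating can almost abolish that capture. Subtraction then removes a background the treated tiles lack, understating killing.

Run both surfaces lit and dark, and calculate L = log10(initial count / final count). The photosensitized effect is [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]. If coated tiles lose almost nothing in darkness and the bare runs agree, credit essentially the whole reduction. Evidence for reduced adhesion is narrow and bacterial, so measure it for yeast.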